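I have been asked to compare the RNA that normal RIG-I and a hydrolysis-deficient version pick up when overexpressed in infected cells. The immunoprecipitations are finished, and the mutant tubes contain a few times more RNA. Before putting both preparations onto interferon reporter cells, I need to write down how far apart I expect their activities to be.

My first instinct is to divide activity by the extra yield, but that assumes viral RNA capture is unchanged. A sensor unable to release abundant host RNA probably fills up with it at the expense of viral ligands. I therefore predict a large gap, with wild-type RNA clearly active and mutant RNA essentially inactive. I will compare equal masses against a wild-type dilution curve and control pulldowns, reporting an upper bound if the mutant sits at background. Since displacement is inferred, I will also measure viral RNA in inputs and eluates.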